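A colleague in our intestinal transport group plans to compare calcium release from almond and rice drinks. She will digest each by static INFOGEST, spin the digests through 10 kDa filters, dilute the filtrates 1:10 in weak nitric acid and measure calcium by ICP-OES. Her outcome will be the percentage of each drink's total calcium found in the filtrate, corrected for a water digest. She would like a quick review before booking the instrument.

The filter and dilution would deserve attention if these samples were going onto Caco-2 monolayers. There, 10 kDa filtrates at 1:10 lower barrier resistance within a few hours, usually despite acceptable MTT, and 3 kDa is the better starting point. Results differ among labs, so anyone dosing cells should check their own system. Her filtrates go straight to a spectrometer, however, leaving no barrier to protect and no reason for tighter filtration. She should subtract the blank, correct for dilution, divide by total calcium and report bioaccessibility. I approve the plan as written.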